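A label added to living cells can change the process it reveals. Endothelial cells, for instance, secrete a clotting protein from granules. Antibody added to mark the exit sites traps that protein and, alongside an actin-disrupting drug, makes granules fuse with one another far more often, probably by stalling membrane retrieval. The observer has become a participant.

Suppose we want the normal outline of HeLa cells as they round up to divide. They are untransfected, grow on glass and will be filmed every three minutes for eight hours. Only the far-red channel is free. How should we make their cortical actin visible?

Whatever we choose will touch working machinery for hours, and anything bound to machinery can alter its work. Actin is our counterpart of the secreted protein, and the stain is our antibody. If it disturbs the cortex, we will describe bulges of our own making as normal rounding.

The familiar choice, SiR-actin, carries that risk, probably because it stabilises filaments. In HeLa cells, even 100 nM for six hours can produce blebs and aggregates. With verapamil, added to improve staining, blebs can appear within an hour. We cannot postpone labelling until fixation in a movie, so use the weaker-binding SiR-XActin, which labels evenly without these artefacts. Add 1 µM about two hours ahead, omit verapamil and film without washing.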